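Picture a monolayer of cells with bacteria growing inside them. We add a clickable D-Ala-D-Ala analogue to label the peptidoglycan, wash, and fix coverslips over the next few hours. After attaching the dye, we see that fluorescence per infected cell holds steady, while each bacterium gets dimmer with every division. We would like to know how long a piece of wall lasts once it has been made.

Notice that only a wash separates pulse from chase. Probe retained inside cells can keep entering the wall, even against excess unlabeled D-Ala-D-Ala, so rapid replacement can look exactly like stable material shared among daughters. Repeat the chase with a fast, reversible inhibitor that you have shown prevents labeling, and sample within minutes. If total fluorescence now falls while the bacteria stay intact, continued incorporation was probably hiding turnover. After an hour, remove the inhibitor and add no probe. Returning signal reveals a reservoir. Call the wall stable only if its label survives the block.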